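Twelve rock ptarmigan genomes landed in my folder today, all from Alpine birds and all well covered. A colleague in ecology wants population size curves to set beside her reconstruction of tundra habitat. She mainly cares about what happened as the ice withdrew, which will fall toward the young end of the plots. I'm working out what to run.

That end is where PSMC can invent a boom. Splitting the first interval might remove it in one bird yet manufacture it in another, so I can't trust a blanket setting. Each ptarmigan gets the unsplit `-p "4+25*2+4+6"` alongside `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, all else equal. I'll plot them together and keep, bird by bird, whichever has the least extreme one-interval jump, even if my choices differ. Rises lasting several intervals won't count against a run. The supporting evidence is narrow and mammalian, so I'll see whether SMC++ agrees.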